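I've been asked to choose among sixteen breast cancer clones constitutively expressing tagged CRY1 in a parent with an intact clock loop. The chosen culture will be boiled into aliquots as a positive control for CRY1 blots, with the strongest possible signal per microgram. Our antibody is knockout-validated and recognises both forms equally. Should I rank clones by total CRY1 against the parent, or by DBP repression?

A cross-reacting band would be the obvious worry, but the knockout validation covers that.

What makes me pause is selecting on one quantity and dropping everything below a line. That misleads when the quantity stands in for something else, and some true cases lack it. With CRY1, active clones can contain less total protein than their parent, probably because feedback lowers native CRY1 and its stabilising partners. An abundance screen would lose them if I wanted activity.

But these cells are going to be boiled, and abundance is exactly what I want. Feedback may well lower it in some clones. Those would simply make weaker blot controls, however well they repress DBP.

I'll take the first route. I'll load equal amounts of each clone and the parent, quantify total CRY1 on an unsaturated exposure, and make the aliquots from whichever culture gives the strongest signal.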